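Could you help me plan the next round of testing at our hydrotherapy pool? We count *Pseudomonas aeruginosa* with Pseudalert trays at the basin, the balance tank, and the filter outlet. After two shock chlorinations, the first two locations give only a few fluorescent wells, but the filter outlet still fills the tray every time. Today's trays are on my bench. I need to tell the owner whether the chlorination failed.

Save those trays and establish what grew before answering. Another organism colonizing the outlet could repeatedly produce that fluorescence, even if the basin's positives are real. From every tray, randomly select ten positive wells across both sizes (all, if fewer) for *P. aeruginosa*-specific PCR, sampling at BSL-2. If all confirm, report the concentration and number tested. Otherwise, test the remainder and recalculate from confirmed wells, never by a percentage correction, because the conversion is nonlinear. Keep precautions in place meanwhile, and assess chlorination only from confirmed counts.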